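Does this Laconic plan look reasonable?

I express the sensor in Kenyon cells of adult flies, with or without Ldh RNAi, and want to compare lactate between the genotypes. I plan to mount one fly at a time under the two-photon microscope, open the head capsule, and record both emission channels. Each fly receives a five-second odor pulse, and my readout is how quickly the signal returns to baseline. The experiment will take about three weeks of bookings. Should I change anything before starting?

Go ahead with live imaging as planned.

Live recording becomes an avoidable bottleneck when people want only a resting difference between genotypes, especially from many brains at one circadian time. They can dissect in PBS, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and image afterward, because relative steady-state differences remain detectable.

Your readout, however, is recovery after an odor pulse. That requires successive measurements from the same responding cells, and a fixed brain provides just one endpoint. Your three weeks at the microscope are justified.

Record a stable baseline, deliver the odor, and continue until the signal settles. Subtract background and calculate R = YFP/CFP in each frame, keeping the lobes separate. Divide by the mean ratio before the pulse to obtain R/R0. Laconic loses FRET on binding lactate, so a rise in lactate appears as a dip. Extract one recovery time per fly and compare those values between genotypes. Alternate the genotypes within a consistent daily window, and include odor-free recordings to reveal bleaching or drift.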